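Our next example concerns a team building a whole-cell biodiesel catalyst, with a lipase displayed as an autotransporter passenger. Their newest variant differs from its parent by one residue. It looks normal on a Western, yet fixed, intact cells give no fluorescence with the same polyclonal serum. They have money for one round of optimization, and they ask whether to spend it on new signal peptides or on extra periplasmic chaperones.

The usual approach is to start repairing export, but nobody has shown that export is broken. One substitution can apparently hide a surface passenger's epitopes, even from a serum that still recognizes it denatured. So first add proteinase K to intact, unfixed cells, under conditions that remove the parent passenger and spare a protease-sensitive periplasmic control. Stop digestion and blot beside untreated cells. If the variant disappears, it was already outside, and the dark cells justify neither purchase. If it survives, check surface tag staining, release and digestion after permeabilization before blaming export.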